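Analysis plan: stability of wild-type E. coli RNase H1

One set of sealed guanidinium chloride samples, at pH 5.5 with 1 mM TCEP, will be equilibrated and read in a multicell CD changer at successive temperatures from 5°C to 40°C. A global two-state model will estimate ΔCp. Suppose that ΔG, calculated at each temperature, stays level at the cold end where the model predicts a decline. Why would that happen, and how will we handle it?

This protein's apparent stability does plateau below 15°C. The behavior depends on C63, despite reductant, and is absent from variants without that residue. How the cysteine produces it is unresolved. Unfolding that is not two-state is one untested possibility, and equilibration too slow to finish overnight is another.

A global model imposes a Gibbs-Helmholtz curve on every reading, so it would absorb the plateau by lowering ΔCp. The primary analysis will therefore use only readings taken at 15°C or above. Since this previously used limit has never been benchmarked for accuracy against the whole range, and leaves less data to define curvature, we will also report the shift in ΔCp when all readings enter. Colder ΔG values will be tabulated on their own.

Should those values become essential, we will prepare matched denaturant series from folded and unfolded protein at 5°C, keep the cysteines reduced, include a cysteine-free control, and read on days one, three and seven. If the series agree and the plateau vanishes, we will use the equilibrated values. Otherwise they will remain excluded.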